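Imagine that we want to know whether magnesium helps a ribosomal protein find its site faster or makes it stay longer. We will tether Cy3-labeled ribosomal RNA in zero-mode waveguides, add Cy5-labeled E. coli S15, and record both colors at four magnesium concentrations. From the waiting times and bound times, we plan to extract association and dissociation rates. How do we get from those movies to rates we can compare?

Before you time any event, require that the donor drops as the acceptor rises. In some of these traces, the acceptor wanders by itself. Protein sticking to the waveguide is the likely explanation, although that hasn't been established. The consequence is clear: apparent FRET goes up, and a midpoint cutoff can report binding. A false event splits one long wait into two short ones, so association looks faster. An excursion that bridges two real events makes dissociation look slower.

So find the traces with a wandering acceptor and a flat donor, and remove donor blinks and bleaching. Take the median of the high donor plateau and call it D0. Now multiply the acceptor intensity by the squared donor change: A(t) × [D(t) − D0]². If the donor hasn't moved, you get almost nothing. During binding, both factors are large. Choose one threshold for each trace, above the noise and well below the bound level, and call the frames above it bound.

This lets you automate the S15 assignments, though we can't claim that it is more accurate than moving the FRET cutoff by hand. Overlay your calls on both channels, confirm opposing steps at each end, and only then fit your rates.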